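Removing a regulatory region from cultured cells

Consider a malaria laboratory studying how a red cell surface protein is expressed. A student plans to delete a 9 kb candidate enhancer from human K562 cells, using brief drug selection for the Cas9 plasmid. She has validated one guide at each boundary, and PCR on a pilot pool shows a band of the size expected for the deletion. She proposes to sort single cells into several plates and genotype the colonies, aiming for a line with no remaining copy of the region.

The proposed design is appropriate, because the choice between one cut and two depends on how the edited cell repairs DNA. In Plasmodium knowlesi, which lacks canonical end joining, cut cells generally must use a donor to survive. One central guide and homology arms of at least 800 bp can then remove up to about 10 kb in roughly half of the survivors, so longer arms come before a second guide.

The cells here are human and join broken ends readily. A single central cut would mostly heal, often with a small insertion or deletion, leaving the rest of the enhancer in place. Longer donor arms would not remove those survivors. Two boundary cuts allow end joining itself to produce the deletion.

The student should therefore transfect both guides, select and sort as planned. She should test each colony for the deletion junction and for loss of internal sequence. The pool's band does not give a frequency, so she should estimate the fraction of complete deletions, p, from the first plate. Screening ln(0.05)/ln(1 − p) colonies gives a 95% chance of finding one.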